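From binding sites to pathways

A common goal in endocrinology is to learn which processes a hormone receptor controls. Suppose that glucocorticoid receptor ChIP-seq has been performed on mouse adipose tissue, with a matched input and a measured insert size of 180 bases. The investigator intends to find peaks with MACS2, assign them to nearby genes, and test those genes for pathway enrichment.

The pathway analysis inherits every error in the peak list, and including input does not guarantee fewer errors. Where a sparse input understates the ChIP background, MACS2 can accept slight fluctuations as peaks. Each may contribute an irrelevant gene, diluting real pathways or suggesting false ones.

Before annotating, therefore, produce one list with input and another without. Hold `--nomodel --extsize 180 -q 0.05` and the genome size constant, and subtract blacklisted regions. A list that grows severalfold with input deserves particular scrutiny.

Next, assess the peaks unique to each list apart from those in common. Credible groups have summits well above adjacent ChIP coverage and contain glucocorticoid response elements more often than matched random regions. When the input's additions largely fail these tests, annotate the no-control list after deleting sites that also pile up in the input. When the input contributes sound peaks or chiefly removes artifacts, annotate the controlled list.

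Confirm that targets such as Fkbp5 survive, and state both peak totals. This effect has been documented only narrowly, so the choice must be made afresh for each dataset.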